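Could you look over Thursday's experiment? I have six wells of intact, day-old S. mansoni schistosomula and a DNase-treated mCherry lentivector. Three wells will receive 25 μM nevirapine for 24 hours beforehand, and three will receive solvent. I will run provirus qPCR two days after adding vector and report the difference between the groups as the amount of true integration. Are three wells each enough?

Change the control before adding wells. Your difference could be zero despite real integration, because intact schistosomula can give roughly the full provirus signal under antiretrovirals, even nevirapine, which requires no activation. Evidence for this is narrow, so keep an exploratory drug arm if you want to check.

Give your control wells an equal dose of vector heated at 65°C for two hours, and sequence vector–genome junctions from the active group. Claim integration if heating removes the signal and you find the long terminal repeat's terminal CA joined directly to worm DNA.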